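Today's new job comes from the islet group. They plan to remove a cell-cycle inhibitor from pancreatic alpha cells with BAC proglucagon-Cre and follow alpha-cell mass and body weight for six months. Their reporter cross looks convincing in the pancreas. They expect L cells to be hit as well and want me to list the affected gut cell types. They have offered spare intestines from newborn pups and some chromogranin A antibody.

The entry most likely to be missing from that list is villus-core mesenchyme. This driver recombines there in cells without proglucagon, whichever organ we happen to care about. Tumour suppressor loss in those cells can apparently cause polyps, which could confound body weight. Evidence for other kinds of gene is lacking, so I need to check ours directly.

First, I will request six-month-old animals with Cre and the permanent reporter. The mesenchymal label emerges over the first few weeks of life, so the pups would look falsely clean. A fluorescent protein run straight off the proglucagon promoter would also miss it, since that shows only current expression.

Second, I will order antibodies to GLP-1, vimentin and α-smooth muscle actin. Either mesenchymal marker alone misses some cells, and S100A4 is no substitute. Chromogranin A cannot identify them, nor could HuC/D or CD45.

Third, I will keep equally thorough counts for lamina propria and epithelium, making sure to include proximal duodenum. I am looking for spindle shapes and strands resembling lacteals. They cluster, so a handful of villi will not do.

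Fourth, I will judge each cell on location, shape and hormone together, resolving overlaps with confocal stacks. Roughly one in eight proglucagon-expressing cells in the upper small intestine also has vimentin, so that stain alone cannot make a cell stromal.

Fifth, I will report three values per mouse and region. Coverage is labelled GLP-1 cells over all GLP-1 cells. Specificity is labelled GLP-1 cells over every labelled cell, counting stroma. The third is the fraction of villi with labelled cores. There is no dependable stromal percentage to borrow.

Finally, labelled stroma means testing target expression and recombination in separate epithelial and stromal preparations, then tracing again in knockouts in case the population expands. If both compartments express the gene, any gut phenotype needs an epithelium-restricted driver before we blame L cells.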